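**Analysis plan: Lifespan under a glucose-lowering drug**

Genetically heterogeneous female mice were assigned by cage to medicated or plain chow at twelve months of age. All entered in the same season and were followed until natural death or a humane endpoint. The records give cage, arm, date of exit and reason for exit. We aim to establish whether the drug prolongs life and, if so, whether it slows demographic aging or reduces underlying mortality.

A quick analysis would announce whichever Gompertz parameter reached significance as the drug's mode of action, mistaking a feature of this cohort for a property of the drug. Another cohort could show the same hazard ratio with a very different division between slope and baseline. Because log HR(t) = Δlog(a) + Δb·t, one term can offset the other, and a shift in early deaths can change the label.

**Decision rule.** We will not classify the drug from this cohort at any P value. Even intervals from resampling cages leave out differences between cohorts. If survival improves, we will say so and describe the division as unreplicated.

**Primary analysis.** We will present Kaplan–Meier curves and the Cox hazard ratio, allowing for clustering by cage.

**Descriptive model.** Both arms will be timed from twelve months, among mice alive at that age. Using flexsurv, we will fit `flexsurvreg(Surv(t, event) ~ arm, anc = list(shape = ~arm), data = mice, dist = "gompertz")`. Each arm's baseline hazard (the rate, a) will appear alongside its doubling time (ln(2) divided by the shape, b), both with intervals.

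**Sensitivity.** We will superimpose fitted and observed survival, refit with entry delayed by three months, and refit with follow-up censored at the pooled 90th percentile of survival time. Opposing changes in a and b will be treated first as possible compensation.

**Replication.** A separately bred and enrolled cohort will receive the same treatment and its own fit. We will compare slope effects by z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and log baseline effects analogously. Classification will require an effect of similar direction and magnitude in both cohorts. Declaring the remaining parameter unchanged will require narrow intervals around zero.

**Limits.** How often such classifications fail is unknown, and our sensitivity cutoffs are judgment calls. We will document chow, feeding and housing, although any disagreement could reflect either those conditions or the fitting.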